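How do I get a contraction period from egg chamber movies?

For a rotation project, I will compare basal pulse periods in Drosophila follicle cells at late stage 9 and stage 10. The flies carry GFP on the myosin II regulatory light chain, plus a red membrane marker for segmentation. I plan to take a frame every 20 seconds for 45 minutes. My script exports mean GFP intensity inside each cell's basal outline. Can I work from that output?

Take the autocorrelation of each cell's bleach-corrected basal mean, and read the period from the first peak after zero lag. Your script exports the right quantity.

Whole-outline averages cause trouble when the protein is myosin phosphatase, whose oscillation shows at the myosin patch but scarcely registers across the basal surface. Your GFP is on myosin itself, and its pulses come through in the whole-cell basal mean.

The full procedure is as follows.

1. Play each movie with the outlines overlaid. Keep cells that remain correctly tracked and whose basal surface stays in focus, using the membrane channel to help judge this.
2. Subtract background from the exported intensities.
3. Correct bleaching by fitting a slow decay and dividing it out. Keep the fit much smoother than the pulses, or you will remove part of your signal.
4. Divide the corrected trace by its mean and subtract one. Call the result x(t).
5. Calculate C(k) = Σ x(t)x(t + k) / Σ x(t)², where k is the lag in frames. Ignore very long lags, where few frames overlap.
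6. Skip the maximum at k = 0 and locate the next clear peak. Multiply its lag by 20 seconds to obtain the period.
7. Compare that value with the spacing of pulses in the trace. If a cell has no clear autocorrelation peak, record it as having no measurable period, and report how many such cells each stage has.
8. Summarize the cells within each egg chamber, and compare stages using chambers as your replicates.

Keep temperature, medium and mounting the same for both stages, so that handling does not get confused with development. It also helps to alternate the stages within an imaging session. Leave the script as it is and calculate your periods from the basal means.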